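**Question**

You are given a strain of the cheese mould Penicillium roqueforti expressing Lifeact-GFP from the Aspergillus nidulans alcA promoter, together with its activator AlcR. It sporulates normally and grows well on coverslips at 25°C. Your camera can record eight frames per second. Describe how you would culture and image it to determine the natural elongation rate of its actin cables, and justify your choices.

**Model answer**

A natural rate is wanted, yet only structures occupied by a probe can be seen. Wherever observation requires contact with a functioning system, the baseline may shift without obvious harm. For example, a recording pipette can nearly double the strength of some synapses, possibly by diluting a restraining factor in the sending neuron.

Here the contact comes from Lifeact, which can stabilize actin. Too much would make the mould seem an inherently slow cable builder, and healthy growth would not exclude this.

In A. nidulans, merely derepressing alcA with glycerol produces enough Lifeact to slow cables about sixfold. A medium with 2% threonine and 0.01% glucose gives lower expression and largely normal dynamics. I would start there, without assuming that the recipe transfers to Penicillium. I would vary glucose around 0.01%, holding inoculum, volume and culture age constant, film for 30–60 s, and divide length gained by time. If the probe interferes, rates should climb as the signal weakens. I would use the dimmest trackable condition and verify it against near-native GFP-tropomyosin in a separate strain, since in a shared cell both markers would label the same stabilized cables.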